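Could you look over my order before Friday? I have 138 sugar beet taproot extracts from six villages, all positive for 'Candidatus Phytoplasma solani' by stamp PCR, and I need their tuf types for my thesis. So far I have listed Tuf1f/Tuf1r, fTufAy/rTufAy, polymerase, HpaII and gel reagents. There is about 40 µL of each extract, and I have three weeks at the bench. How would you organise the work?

Add fusAF1, fusAF2, tufBR1 and TaiI to that order, and borrow tuf-a, tuf-b and tuf-d reference DNA. Your current primers could leave close to half of those roots untyped, and HpaII alone would let you mistake tuf-d for tuf-b.

In week one, run your nested PCR and look for roughly 940 bp on 1% agarose. Meanwhile, find annealing temperatures for the added primers with a gradient on a known positive.

Week two matters most. Take every weak or blank sample back to its original extract, run fusAF1/tufBR1, and reamplify that product with fusAF2/tufBR1. Do this before any repeats or fresh extractions. You may well end up with products from nearly every root, though recovery in your region could differ.

In week three, digest separate aliquots with HpaII at 37°C and TaiI at 65°C. Read them on 8% polyacrylamide against references amplified with the same primers. Confirm by sequencing each multilocus genotype and a few random roots per village.

In the thesis, state how many samples each system typed, and keep double failures as partial genotypes.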